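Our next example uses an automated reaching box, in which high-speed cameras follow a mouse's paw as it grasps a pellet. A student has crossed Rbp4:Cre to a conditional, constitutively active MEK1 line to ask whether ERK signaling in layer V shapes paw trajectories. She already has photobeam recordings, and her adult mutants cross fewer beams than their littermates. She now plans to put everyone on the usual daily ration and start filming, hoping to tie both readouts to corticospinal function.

A beam count comes from a whole animal, and it falls when that animal feels unwell. Rbp4:Cre also recombines in liver, which active MEK1 enlarges. Her littermate controls have normal livers, so they cannot separate the two organs. Worse, ordinary mild rationing can sicken or kill these mutants, even at 90% of starting weight. Nobody has established why or how often.

What should she do? First, she should check liver recombination and liver-to-body weight ratios in a few mutants and littermates. Then she should drop the ration. After a week of sucrose pellets at home, two days of habituation and two of shaping, she films one 5-minute session daily, removing chow only 2-4 hours beforehand. Both genotypes otherwise eat freely. She starts at two hours, checks body condition daily, and stops fasting and calls the veterinarian if any mouse looks ill.

As for the beam counts, she reports lower spontaneous activity, with the liver as a plausible but untested cause. Blaming layer V would take a manipulation confined to the brain.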